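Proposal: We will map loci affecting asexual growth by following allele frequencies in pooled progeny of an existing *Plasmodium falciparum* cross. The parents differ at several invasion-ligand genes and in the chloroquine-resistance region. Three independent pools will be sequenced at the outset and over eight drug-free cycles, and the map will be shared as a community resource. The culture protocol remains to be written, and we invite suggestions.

Review: Uneven starting representation might trouble some readers, but sequencing at the outset lets you measure change from the true baseline. More consequential is that the culture itself does the selecting. Whenever variants are ranked by growth, the ranking reflects the conditions supplied, and another environment may erase or reverse it.

If you default to AlbuMAX, you will therefore publish a map of growth in AlbuMAX. Selection around the invasion gene EBA-140 depends on the supplement, and its knockout, on slender evidence, suffers severely in human serum while scarcely suffering in AlbuMAX. You could overlook such a locus altogether. Serum alone would leave gaps too, since other loci respond mainly in AlbuMAX. With no known mechanism, you cannot pick the right one in advance.

Write both into the protocol. Prepare a common RPMI base with either 10% non-immune, compatible serum or 0.5% AlbuMAX II, and divide every pool between them, using fixed lots and the same erythrocytes. Sequence at the split, allow two cycles of adaptation, and estimate slopes from samples taken every cycle thereafter. Publish selection coefficients for each medium, test each locus for a cycle-by-medium interaction, and confirm the leading differences with another serum pool and red-cell donor.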